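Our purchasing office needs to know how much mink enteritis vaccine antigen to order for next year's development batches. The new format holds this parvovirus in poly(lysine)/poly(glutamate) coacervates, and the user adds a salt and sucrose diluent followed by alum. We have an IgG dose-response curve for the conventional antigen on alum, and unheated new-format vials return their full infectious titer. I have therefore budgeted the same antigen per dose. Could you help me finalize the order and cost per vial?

Virus released from these coacervates can be fully infectious yet raise less IgG on alum than free virus. Your conventional curve therefore probably overstates what each new vial will deliver. Budget for the residual polypeptides as a likely hindrance, possibly through epitope masking or alum competition, and give them no credit as adjuvants.

Keep the order provisional until you have immunization data. The evidence is too narrow to supply a correction factor or show reduced protection.

Test unheated new-format and conventional antigen side by side at several matched doses with constant alum. Include free antigen in diluent, with and without polypeptides, plus polypeptides alone, to locate any shortfall. Measure IgG against native antigen. Select the lowest new-format dose whose geometric mean titer ratio to the standard conventional dose has a lower confidence bound above your prespecified margin.

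Then calculate the order as selected dose × number of doses / fractional process yield, and cost the vials accordingly. More antigen may not close the gap, so reserve funds for trying polymer removal or shorter chains, both still unvalidated.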